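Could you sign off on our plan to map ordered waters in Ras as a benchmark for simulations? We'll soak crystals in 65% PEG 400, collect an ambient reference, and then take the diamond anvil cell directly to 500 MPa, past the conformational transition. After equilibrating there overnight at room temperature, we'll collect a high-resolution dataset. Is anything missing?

Look at the order of events: the lattice is made to transform first and given time second. Packed molecules pushed abruptly into a new shape probably fall out of step with each other, and once their common order has gone, there is no assurance that waiting will rebuild it.

Ras crystals compressed continuously lose diffraction at about 300 MPa. You risk having no water map, and deciding that your benchmark pressure is too high, although it is well within their range.

Move the overnight wait to about 200 MPa, comfortably short of the transition. Allow 12–16 hours, and don't reject the crystal for weaker diffraction at that stage. Next morning, check for pressure drift and climb to 500 MPa, where diffraction can actually improve. Collect your dataset as soon as pressure and cell dimensions are constant.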